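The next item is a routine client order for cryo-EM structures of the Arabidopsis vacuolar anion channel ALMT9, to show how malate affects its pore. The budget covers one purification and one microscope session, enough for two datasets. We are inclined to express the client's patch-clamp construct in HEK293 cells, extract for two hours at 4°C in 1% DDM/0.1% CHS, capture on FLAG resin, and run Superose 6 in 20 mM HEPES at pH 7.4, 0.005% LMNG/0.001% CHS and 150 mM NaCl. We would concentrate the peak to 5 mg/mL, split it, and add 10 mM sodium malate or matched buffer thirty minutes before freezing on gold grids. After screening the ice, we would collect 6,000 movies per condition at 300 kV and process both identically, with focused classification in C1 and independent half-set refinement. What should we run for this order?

We need malate to be able to change the pore, so what else in this sample might occupy it? CHS is there to stabilize the protein, but it is also an anionic amphiphile whose succinate headgroup resembles malate. ALMT9 has a positively charged pathway that recognizes carboxylates, and CHS would be concentrated in the surrounding micelle from extraction onward. It could lodge in the pore or its lateral openings, or hold the helices in one state. We cannot be sure it will, but we risk two identical maps, or density that we cannot assign to malate, CHS or native lipid. Classification would not recover a state that neither sample contains, and dropping CHS only at the column might leave it bound.

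Chloride is a permeant ion and could compete with malate, but malate activates chloride currents through this channel, so 150 mM NaCl is a relevant background. HEPES carries a sulfonate, though it is water-soluble and much less likely to stay lodged. Sodium malate adds a little ionic strength, probably too little to alter the ice. DDM can strip lipids that matter for gating, particularly without CHS, which favors the gentler LMNG we already use downstream. Losing the sterol may cost some stability, but with one purification we prefer that risk, which we can see on the column, to an ambiguity discovered after collection.

We will omit CHS throughout and extract in 1% LMNG, then capture on FLAG resin and run Superose 6 in the planned buffer with 0.005% LMNG. Concentration, splitting, malate addition, both 6,000-movie datasets and processing stay as proposed. The client will receive a comparison of pore conformations and class populations with and without malate, described as states in detergent without a membrane voltage.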